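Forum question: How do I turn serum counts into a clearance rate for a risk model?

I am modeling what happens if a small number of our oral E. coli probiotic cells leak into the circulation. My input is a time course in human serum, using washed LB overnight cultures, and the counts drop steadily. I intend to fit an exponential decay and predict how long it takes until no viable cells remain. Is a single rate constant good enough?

Best answer: Check the sign of that constant before refining the fit. Your curve describes LB-grown cells, and the same probiotic can multiply in serum after growth in glucose minimal medium. Your model could then predict clearance for a population that expands. No standard adjustment exists, because strains respond differently.

Grow the strain in LB and in M9 with 0.4% glucose, without yeast extract or casamino acids, and match the growth phases. Wash the cells and mix them promptly, one part to nine, with normal or heat-inactivated serum. Count at zero, one and three hours, repeating on separate days. For each condition, calculate F = CFU(t)/CFU(0) and the average net rate k = ln(F)/t, allowing k to be positive. Base your safety scenario on the highest survival in normal serum.

If possible, also assay uncultured bacteria from the feces of mice colonized with only your strain. These have tended to resemble minimal-medium cells, though few strains have been checked. Remember too that a rate in serum cannot by itself predict disease in a person.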